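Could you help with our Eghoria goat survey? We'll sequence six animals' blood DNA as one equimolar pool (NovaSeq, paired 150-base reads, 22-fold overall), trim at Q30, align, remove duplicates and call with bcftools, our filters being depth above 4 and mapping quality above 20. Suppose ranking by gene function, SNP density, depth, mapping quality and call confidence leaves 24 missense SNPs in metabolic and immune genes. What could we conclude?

Your pool contains twelve copies of each autosome, so 22-fold coverage gives just under two reads per copy. An allele carried once will often be missed, while common alleles should be well supported. That suits variant discovery, but gives only crude frequencies and no individual genotypes.

I would first ask whether the 24 could be sequencing errors. A depth cutoff of five is permissive, but you also rank on depth and call confidence. At Q30, several independent reads are very unlikely to share the same random error, so this should explain few, if any, of your top calls. A genotype-quality filter would add little, since a diploid genotype doesn't describe a six-animal pool.

Misalignment is more credible, because favouring SNP-dense immune genes can pick up differences between duplicated gene copies. Ranking on mapping quality helps, although it misses copies absent from the reference. This could remove some candidates, but is unlikely to explain well-supported calls in single-copy genes. Inspect dense clusters and sites with roughly twice the usual depth or more.

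The remaining risk is reading meaning into the list itself. Any goat differs from the reference at thousands of missense sites, and you selected on gene function, so finding metabolic and immune genes is no evidence of enrichment or adaptation.

You could conclude that you have identified 24 candidate missense variants relative to the reference in a pool of six Eghoria goats, prioritised for follow-up. Those with normal depth in single-copy genes are probably real. Genotyping the six animals individually would confirm them and identify carriers, while claims about breed specificity or effects on metabolism and immunity would need other breeds and phenotypic or functional data.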